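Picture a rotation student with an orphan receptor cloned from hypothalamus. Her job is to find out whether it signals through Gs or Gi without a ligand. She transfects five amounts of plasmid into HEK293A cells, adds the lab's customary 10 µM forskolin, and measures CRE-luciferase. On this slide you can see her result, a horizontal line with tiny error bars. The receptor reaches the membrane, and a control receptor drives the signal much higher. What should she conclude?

She can conclude only that nothing changed on balance in that condition. Think of a tug-of-war over adenylyl cyclase. A motionless rope may mean that nobody is pulling, or that Gs and Gi are pulling equally. Adding receptor adds players to both teams, and having room for the rope to move tells you nothing about which explanation holds.

So her main task is to make the contest unequal. She first maps each cell line's forskolin response. Then she titrates receptor at zero, submaximal and high forskolin, trying 0, 5 and 50 µM. Her fold response is light from receptor wells over light from vector wells, with the same cells, total DNA and treatment. Quiet cyclase makes stimulation easier to see, and busy cyclase does the same for inhibition. A fold that crosses from above one to below one suggests dual coupling. That pattern rests on limited evidence, and we don't know how common cancellation is.

Next, therefore, she sends each team home in turn. She uncouples Gi/o with pertussis toxin at submaximal forskolin, remembering that Gz is resistant. If the fold moves up, that supports Gi/o. If it rises past one with receptor dose, that implicates Gs. Then she compares parental and Gαs/olf knockout cells, where vanished stimulation argues for Gs and new suppression argues for Gi. Should the knockout barely answer forskolin, she adds back a C-terminally truncated Gαs that supports cyclase without engaging receptors.

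She checks both manipulations against known constitutive Gs and Gi receptors, and confirms upstream with dissociation BRET, where activation reduces acceptor emission relative to donor. Were this an adhesion fragment, she would also remove the first three tethered-agonist residues and look for lost activity at similar surface levels, including under Gi blockade.

Only if all conditions are flat and the controls succeed does she report no detectable constitutive Gs or Gi activity. Even then, she has not tested ligands, Gq, G12/13 or real neurons.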